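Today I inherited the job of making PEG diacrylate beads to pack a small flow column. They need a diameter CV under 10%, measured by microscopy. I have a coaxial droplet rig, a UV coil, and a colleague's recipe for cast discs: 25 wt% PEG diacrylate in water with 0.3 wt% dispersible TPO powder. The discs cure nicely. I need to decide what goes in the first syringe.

Dispersible TPO is about 95% surfactant, so copying the disc recipe could lower interfacial tension enough to make my droplets jet into uneven sizes. I'll dilute the powder in tenfold steps and take the lowest loading that reliably gels by photorheology, with 0.001 wt% as my first guess. To finish the cure, I'll keep the precursor concentrated and allow about 20 minutes of UV, and at least ten film gel times. Those figures belong to another monomer, so I'll check FTIR conversion and about 100 diameters, lengthening exposure before adding powder.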